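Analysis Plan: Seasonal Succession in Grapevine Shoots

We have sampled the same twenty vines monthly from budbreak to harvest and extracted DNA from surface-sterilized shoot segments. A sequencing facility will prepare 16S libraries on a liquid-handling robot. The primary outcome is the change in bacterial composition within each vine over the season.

Because standard primers would mainly amplify vine organelles, we will first sequence a size-selected pilot using chloroplast-discriminating V5–V7 primers. This check is necessary because laboratories' outcomes range from almost no host reads to over 90%.

If host reads remain abundant, the first PCR will include non-extendable, 3′ C3-spacer blocking oligos matching the vine's rRNA genes exactly and bacteria poorly. The pilot will determine which organelles we target. Blocking both can enrich gall libraries about twentyfold, whereas mitochondrial blocking can suffice in wheat leaves. We will verify our own gain with paired blocked and unblocked libraries.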